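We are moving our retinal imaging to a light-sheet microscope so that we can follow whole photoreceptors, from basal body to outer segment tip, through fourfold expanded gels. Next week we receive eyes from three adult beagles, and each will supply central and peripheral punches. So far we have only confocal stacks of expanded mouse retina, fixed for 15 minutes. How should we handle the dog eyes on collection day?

Fix each eyecup, with cornea, lens and vitreous removed, for 3 hours in 4% paraformaldehyde and then 24 hours in 2%. Punch afterward, and retain the 90-minute SDS denaturation at 95°C once the tissue is gelled.

Your mouse timing leaves canine outer segments broken and unevenly swollen, probably because their membrane stacks are poorly stabilized, and no microscope can undo that. Longer fixation protects them better while retaining roughly fourfold expansion and ciliary protein localization. Check rhodopsin and cone arrestin against an unexpanded section, since cilia look normal even beneath ruined outer segments.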